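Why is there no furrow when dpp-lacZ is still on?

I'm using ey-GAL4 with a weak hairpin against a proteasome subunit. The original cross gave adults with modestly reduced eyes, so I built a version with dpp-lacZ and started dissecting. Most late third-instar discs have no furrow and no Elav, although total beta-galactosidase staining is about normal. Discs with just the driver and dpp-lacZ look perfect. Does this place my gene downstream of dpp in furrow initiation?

You can't conclude that yet. Your original flies made eyes, so their furrows must have started. The apparent initiation failure arrived with dpp-lacZ.

That reporter can push a poorly progressing furrow into never forming. Healthy tissue may tolerate the same chromosome, so perfect controls don't clear it, and neither does normal lacZ intensity. How often this happens is unknown, and the cause could be the extra regulatory DNA, the insertion site or the background.

Raise four genotypes at one temperature, preferably as siblings: driver, driver plus reporter, driver plus hairpin, and driver plus both. Using Elav and morphology, score the fraction with a furrow, eye field area, and the proportion of that area that is Elav-positive. If the hairpin's effect changes when dpp-lacZ is present, treat that chromosome as a modifier.

Then make your diagnosis in discs without it. Posterior medial photoreceptors mean that initiation succeeded, and a furrow that subsequently lags has a progression defect. Stain that same genotype for phospho-Mad before placing your gene anywhere in the Dpp pathway.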